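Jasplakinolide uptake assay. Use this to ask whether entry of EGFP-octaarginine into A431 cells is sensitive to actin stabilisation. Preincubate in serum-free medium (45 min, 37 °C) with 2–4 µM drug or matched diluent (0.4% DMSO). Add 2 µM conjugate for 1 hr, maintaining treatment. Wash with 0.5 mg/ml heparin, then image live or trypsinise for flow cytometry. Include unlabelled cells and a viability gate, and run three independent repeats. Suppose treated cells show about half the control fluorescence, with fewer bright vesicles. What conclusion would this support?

The signal comes from folded, fluorescent EGFP associated with each cell, so the first question is whether it is inside. Octaarginine binds surface glycosaminoglycans strongly, and a change in that binding could imitate a change in entry. However, heparin strips much of this pool, trypsin removes more before cytometry, and imaging distinguishes vesicles from a surface rim. A purely surface effect would require about half the control signal to survive these treatments, and would not explain the loss of intracellular puncta. Live imaging also avoids redistribution caused by fixation.

EGFP also dims in acidic compartments. If entry were unchanged, faster acidification, degradation or recycling could give fewer bright vesicles. The drug would have to roughly halve the visible pool by accelerating those processes, whereas disrupting actin turnover is more likely to stall trafficking. This is a less plausible explanation, although it means that fluorescence is not an exact measure of entry rate. Unlabelled cells define the autofluorescence floor, and the viability gate excludes leaky cells.

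DMSO can affect membranes, but 0.4% is a modest concentration and is present in both arms. Any baseline shift is therefore shared. The solvent would need a strong interaction with jasplakinolide to produce a twofold difference, which is unlikely. If actin stabilisation had no effect, the two arms should show similar fluorescence and similar vesicles.

The result would support the conclusion that uptake of EGFP-octaarginine into A431 cells is sensitive to actin stabilisation, with intracellular accumulation over one hour reduced by about half under these conditions. This is consistent with a substantial contribution from endocytosis that requires actin turnover. It does not single out macropinocytosis, demonstrate delivery to the cytosol, or show that the remaining uptake is independent of actin.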